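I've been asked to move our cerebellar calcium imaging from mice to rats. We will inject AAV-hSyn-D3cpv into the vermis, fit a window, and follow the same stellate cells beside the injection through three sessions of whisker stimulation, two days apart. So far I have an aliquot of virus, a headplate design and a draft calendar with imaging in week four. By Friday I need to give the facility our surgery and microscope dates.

Week four worries me. In mice, these cells are bright by days 3–4, but keep accumulating indicator and may last only until about day 6, or day 12 with mannitol. Their axons bleb and they die within days. I could wait for expression and find my cells gone.

Those figures rest on little evidence and may not hold in rats, so I need my own deadline first. I'll pilot our batch and dose, asking the vet about adapting the mouse mannitol pretreatment. From day 3, I'll take stacks of the same cells every two days, looking for beaded axons, swollen somata and missing cells. My deadline goes two to three days before the first change.

Then latest start = deadline − (sessions − 1) × spacing. A day 9 deadline would mean starting by day 5. Recovery takes about three days, so handling and restraint training move ahead of injection, with an earlier headplate surgery if needed.

I'll repeat stacks at each session and three days after the last, since normal resting calcium won't prove health. On Friday I'll book only the pilot.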